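Anyone testing an mTOR inhibitor would expect it to raise LC3, the marker of the cellular recycling that it stimulates. But recycling consumes LC3 as well as making it. In cells that already recycle briskly, a good drug can lower the marker, and you would discard a working batch.

Yeast researchers face something similar at repaired DNA breaks. New histones carry an acetyl mark, yet the mark may not rise while they are being installed, probably because sirtuin enzymes promptly erase it. Each measurement reports what remains after removal has had its turn.

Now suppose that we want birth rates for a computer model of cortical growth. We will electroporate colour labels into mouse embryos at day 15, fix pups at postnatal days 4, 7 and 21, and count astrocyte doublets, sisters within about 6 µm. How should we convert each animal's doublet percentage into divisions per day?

To convert a stock into a rate, you need to know how long things remain in stock. Our doublets correspond to LC3 or the acetyl mark, and separation is their removal. In those examples, quick removal hid activity. Slow removal does the reverse, and would have our model producing astrocytes long after the cortex has finished.

So don't apply a conversion factor. Expect about 20% of labelled astrocytes in doublets at all three ages, even though hardly any divide by day 21. Sisters part less as the cortex matures, and many seem to stall together, so a doublet needn't be recent. Base the model's proliferation on EdU labelling at each age. Estimate movement separately, from distances between EdU-positive sisters after 24 and 48 hours, at both days 4 and 7.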